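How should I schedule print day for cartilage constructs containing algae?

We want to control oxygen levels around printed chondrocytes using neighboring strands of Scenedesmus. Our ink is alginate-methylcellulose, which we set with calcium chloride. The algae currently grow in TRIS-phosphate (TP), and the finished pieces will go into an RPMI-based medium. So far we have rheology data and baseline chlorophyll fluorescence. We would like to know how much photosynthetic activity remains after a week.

Best answer: Give every piece five minutes fully submerged in TP the moment it leaves the crosslinker, before it meets any RPMI. Going directly into culture medium is the natural move, but after strontium crosslinking it can kill printed Scenedesmus. The loss unfolds over days, so an inspection on print day won't reveal it. Five minutes in TP prevents it, while a few seconds of rinsing barely helps.

Whether calcium gels behave the same way is an open question, as is the reason the soak works. Build a check into your first run.

Beforehand, make up TP in which 0.75 g/L sodium nitrate takes the place of ammonium chloride, since ammonium is bad for mammalian cells. Your culture medium should be 75% RPMI and 25% TP, with serum, supplements and algal trace elements undiluted. Choose ampicillin (100 µg/mL) and leave out penicillin/streptomycin for the algae's sake.

On the day, work in this order:

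1. Lay the algal strands near the chondrocyte strands with as little contact as possible.
2. Set the gel as usual, with TP already within reach. If you want a strontium reference, use 70 mM SrCl₂ for ten minutes.
3. Drain the bath, immediately flood with TP and time five minutes. Saline has not been shown to do the same job.
4. Swap the TP for culture medium.
5. Send a second group directly into culture medium, and keep an algae-only group in TP throughout.
6. Hold everything at 37 °C in 5% CO₂, lit at 590–660 nm with around 100 µmol photons/m²/s.

After one, four and seven days, record color, steady fluorescence in the light (F) and saturating-pulse fluorescence (Fm′). Your photosynthetic yield is Y(II) = (Fm′ − F)/Fm′. You are looking for soaked pieces to turn greener and approach the TP group, which may take four to seven days. If they lag early, see whether they are releasing oxygen. Run a live/dead stain on soaked and unsoaked chondrocytes too, since their tolerance needs confirming.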